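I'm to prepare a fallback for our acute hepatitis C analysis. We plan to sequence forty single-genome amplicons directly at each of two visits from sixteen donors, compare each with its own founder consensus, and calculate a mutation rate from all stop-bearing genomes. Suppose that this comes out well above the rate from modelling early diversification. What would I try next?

Most people would reach for a higher-fidelity PCR enzyme, but reading single-genome amplicons directly already avoids most PCR errors.

I'd look instead at the premise that every damaged individual represents fresh damage. When something shelters the damaged and lets them reproduce, old events accumulate in the count. Here the shelter is probably an intact genome in the same cell, supplying proteins to one with a stop. Whatever the mechanism, such genomes can persist, and counting their progeny could make me reject a sound diversification model.

My next move would be to recount. I'd screen tryptophan codons for excess guanine-to-adenine changes in APOBEC3 contexts. Edited sites can match independently, so they'd get a separate rate, with no merging unless descent is supported. At this depth other sites almost never match by chance, so I'd join both visits and score each identical stop once per donor and founder lineage.

That count is N in 3N/T, where T still includes the possible stop-creating substitutions at those sites in every genome. Some excess will probably remain, from inherited stops seen only once and reverse transcription errors. I'd attach an exact Poisson interval to the collapsed rate and then repeat the comparison.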